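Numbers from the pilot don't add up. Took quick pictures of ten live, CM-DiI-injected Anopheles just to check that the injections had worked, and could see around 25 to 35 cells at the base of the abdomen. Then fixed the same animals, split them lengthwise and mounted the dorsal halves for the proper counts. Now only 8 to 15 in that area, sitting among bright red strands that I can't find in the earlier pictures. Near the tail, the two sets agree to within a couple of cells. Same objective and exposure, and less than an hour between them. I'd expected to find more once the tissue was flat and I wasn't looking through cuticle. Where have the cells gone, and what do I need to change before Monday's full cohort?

Most of the cells are probably still there, hidden by flight muscle that took up dye when you split the animals. CM-DiI is selective for haemocytes in the intact mosquito but also stains disrupted flight muscle, which adjoins the base of the abdomen. That would explain both the new strands and the good agreement at the tail. Cutting may also have dislodged cells, especially if fixation was brief. Some of your live count could have been circulating cells that later washed away, though I'd expect that to affect the tail too.

For Monday, make the intact images your proper counts for the junction and first abdominal segment. Even detaching the abdomen or picking away muscle damages the fibres, and you can't rely on fixing or rinsing to prevent the staining. Inject CM-DiI with Hoechst, keeping the puncture small and away from the counting area, and leave for 20 minutes at 27°C. Cold-anaesthetise each mosquito and restrain it dorsal side up, wings aside, without squashing the thorax. Promptly focus through the cuticle and count within fixed boundaries, confirming nuclei where visible.

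Afterwards, inject 16% formaldehyde, allow about 10 minutes and dissect for the remaining segments. Rinse in fresh PBS for each animal, and mount with a spacer and no detergent.

Try this on four or five spares beforehand, photographing the same segments live, fixed but intact, and dissected. A drop after fixation points to that step, while a drop with new strands after cutting supports masking. A short live video will show which cells are moving. On the existing slides, lower the exposure and take a z-stack. Striated strands with cells among them support masking, whereas bare patches or a torn heart suggest loss.

Intact imaging can miss deep cells or those under dark cuticle, so check visibility in each group and use the same preparation throughout. Don't use the pilot's 8 to 15 as a baseline or try to scale it up.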